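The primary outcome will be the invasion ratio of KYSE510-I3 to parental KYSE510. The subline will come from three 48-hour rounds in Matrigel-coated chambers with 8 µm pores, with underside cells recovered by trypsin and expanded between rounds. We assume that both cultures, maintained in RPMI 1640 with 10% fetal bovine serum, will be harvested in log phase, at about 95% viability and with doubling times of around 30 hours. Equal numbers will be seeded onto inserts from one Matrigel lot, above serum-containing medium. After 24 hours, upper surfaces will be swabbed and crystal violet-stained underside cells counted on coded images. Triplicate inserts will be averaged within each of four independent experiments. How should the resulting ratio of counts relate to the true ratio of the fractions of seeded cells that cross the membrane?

The count ratio should approximate the true ratio of invading fractions, since equal numbers of equally viable cells face the same barrier and are scored blind. Faster division of I3 could inflate its count, because stained cells include daughters born during the assay. That would require a growth difference, however, and both cultures double in about 30 hours. Each can expand roughly 1.7-fold at most in 24 hours, and this shared factor cancels. Even doubling times of 27 and 33 hours would shift the ratio by only about 12%. We will therefore read the ratio directly as relative invasion, with uncertainty calculated from the four independent experiments.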